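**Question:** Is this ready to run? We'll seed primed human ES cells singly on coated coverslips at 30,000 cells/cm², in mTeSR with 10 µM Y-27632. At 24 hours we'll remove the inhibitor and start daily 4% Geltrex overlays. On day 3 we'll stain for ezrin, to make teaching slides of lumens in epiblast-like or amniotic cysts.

**Best answer:** People usually worry about single cells dying, but your first day in Y-27632 covers that. What made me pause was the overnight rest before the matrix goes on, because with fast-committing cells, the hour at which a cue arrives can select the tissue.

That would cost you if you needed germ cell-like cells. They appear, along with amnion-like cells, when the overlay goes on at about 2 hours and carries the inhibitor until hour 24. For reasons nobody has established, a 24-hour overlay gives epiblast-like or amniotic cysts without them.

Those cysts are exactly what your slides call for, so the later overlay suits you. Mix the Geltrex cold, add it at 24 hours as you withdraw the inhibitor, and run the plan as written.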